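An activation assay is supposed to tell me which of two T cell receptors is more sensitive. From my reading, the usual marker, CD69, climbs to a plateau, so overnight the poorer receptor can catch up. At about four hours, the gap is still visible. What I take from this is that a real difference has a lifetime, and a sample taken afterwards can't reveal it.

That brings me to next month's job.

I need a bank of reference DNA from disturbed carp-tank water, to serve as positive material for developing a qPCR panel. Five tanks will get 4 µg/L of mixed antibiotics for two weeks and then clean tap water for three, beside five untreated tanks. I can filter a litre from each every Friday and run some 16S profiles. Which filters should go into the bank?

The treated and untreated tanks are my two receptors, and the three clean weeks are my overnight incubation. The mechanism differs, since nothing here needs to saturate. Fresh water probably just displaces the drugs and the altered community. But if I pool everything after the first dose, I'll dilute my positives with normal-looking DNA, and may reject good markers for failing to detect it.

I also can't simply copy the four-hour solution and go early. At a dose this low, water can need two weeks to shift clearly. It can then lose the shift within a week of washout, while skin is still altered, so the fish are no guide.

I'll freeze all the filters separately and profile the last exposure day first. Those go into the bank if their Bray–Curtis distances to same-day controls clearly exceed the distances among controls. Any other Friday must pass that test itself, and borderline sets stay out.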